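A purification tag of about 20 kDa on the inner tail of the A2A adenosine receptor leaves antagonist binding intact, yet makes the receptor much less sensitive to agonists. It probably gets in the way of the G protein. In general, an undamaged binding site does not guarantee that a tagged molecule interacts normally.

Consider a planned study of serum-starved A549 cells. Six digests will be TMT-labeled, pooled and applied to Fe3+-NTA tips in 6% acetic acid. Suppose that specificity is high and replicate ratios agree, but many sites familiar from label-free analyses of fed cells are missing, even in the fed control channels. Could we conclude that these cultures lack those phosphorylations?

We could not. The peptide, like the receptor, keeps its recognized feature, the phosphate, while gaining an attachment that probably alters its binding. High specificity is as incomplete a test as antagonist binding, since it describes only what was caught. Ratios also look sound because pooled channels are lost together. A failure of capture could thus be reported as biology.

TMT-labeled phosphopeptides do tend to pass through Fe3+-NTA, as well as TiO2, under loading conditions adequate for unlabeled peptides. Whereas the receptor's tag can be relocated, the remedy here is weaker acid. Split a labeled pool between 6% and aqueous 0.5% acetic acid, near pH 3, and compare counts and precursor areas. Dry, desalt and re-enrich the flow-throughs in the mild buffer, where escaped sites should reappear. Use 0.5% for subsequent pools, and measure recovery with labeled standards.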